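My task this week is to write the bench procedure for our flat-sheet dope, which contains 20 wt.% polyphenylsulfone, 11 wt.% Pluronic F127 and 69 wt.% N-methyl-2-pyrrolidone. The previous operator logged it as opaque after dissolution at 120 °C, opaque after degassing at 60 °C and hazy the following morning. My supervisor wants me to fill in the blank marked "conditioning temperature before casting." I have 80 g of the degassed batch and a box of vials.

I could search between 60 and 30 °C for a clear point, but every vial would be on the wrong side of the phase boundary. Heating drives this blend apart, and our recipe remains two-phase between 20 °C and around 200 °C.

The entry should be about −16 °C, followed by an unassisted return to 20–25 °C. That cycle gives a homogeneous liquid which separates slowly enough to be cast.

I will gently remix the batch, fill and seal the vials, and put them in the freezer. A gel at that stage is acceptable. Since there is no settled duration, I will compare overnight with shorter and longer holds. Each vial gets a few hours on the bench before opening, and passes only if it is clear, unlayered and flows without lumps.

The procedure must also forbid reheating, because the cleared dope is only metastable. I will specify prompt casting with the glass and knife at ambient temperature. Shelf life is unknown, so I will set our time limit by watching a retained vial for returning cloudiness.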